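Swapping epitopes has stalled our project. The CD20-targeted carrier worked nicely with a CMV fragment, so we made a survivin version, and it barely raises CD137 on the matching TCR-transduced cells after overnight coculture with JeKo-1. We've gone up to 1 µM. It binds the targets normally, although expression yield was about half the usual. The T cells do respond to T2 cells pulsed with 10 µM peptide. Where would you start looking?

I'd start with the T cells' sensitivity. T2 cells with 10 µM peptide display far more epitope than a carrier delivers, so even a weak TCR can pass that test. Titrate peptide from 10 µM to 1 pM on both T2 and JeKo-1, alongside your CMV system.

- If survivin needs much more peptide on both lines, suspect low avidity or weak HLA binding. Try a better TCR or an anchor-improved epitope it recognises, and check that your peptide and construct encode the same variant. Survivin TCRs can also cause fratricide in HLA-A2-positive cultures, so use an A2-negative donor.
- If low nanomolar peptide works on both, processing is likeliest. The epitope may be destroyed or never released. Try about 15 native residues on each side, the flanks from your CMV construct or a cleavable linker, paying most attention to generating the exact C terminus. If the CMV fusion ends at its epitope's last residue, it may have loaded surface HLA without any delivery, so check it on fixed JeKo-1 before copying its design.
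- If processing looks responsible, check intact mass and size exclusion before recloning, since normal binding doesn't prove the epitope is still attached. Clipping calls for a new junction or fusion site, though halved yield alone is unremarkable.

To locate a processing failure, express the survivin fragment in the JeKo-1 cytosol. Recognition points to endosomal loss or insufficient delivery. If only a minimal epitope construct works, redesign the flanks. If neither works, I'd switch epitope and TCR rather than exceed 1 µM.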